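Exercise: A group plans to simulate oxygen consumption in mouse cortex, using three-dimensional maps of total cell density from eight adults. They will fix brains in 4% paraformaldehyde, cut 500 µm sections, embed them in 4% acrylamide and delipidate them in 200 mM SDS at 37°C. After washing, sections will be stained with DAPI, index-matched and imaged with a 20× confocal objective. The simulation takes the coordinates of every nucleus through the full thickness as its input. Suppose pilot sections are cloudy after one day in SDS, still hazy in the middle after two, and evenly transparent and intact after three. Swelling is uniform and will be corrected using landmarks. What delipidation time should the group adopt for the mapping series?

The simulation needs the position of every nucleus through 500 µm of cortex, so the middle of each section has to be as countable as its surfaces. One day leaves the tissue cloudy and two days leave central haze. Either would probably lose deep nuclei and create a false dip in density, which the model would turn into a false dip in oxygen consumption. Three days is the first time tested without that problem.

Longer exposure to SDS can strip protein, and that would worry me if the readout were an antigen or a fluorescent protein. Here the target is genomic DNA, which is very large and held within fixed chromatin and the gel. I would expect it to survive three days at 37°C, especially in sections that remain intact. Lipid loss itself does not matter, because the model takes only coordinates from the tissue.

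Swelling would distort density and diffusion distances, but it is uniform and will be corrected with landmarks. Residual SDS could disturb staining, although washing is already planned. Variation among eight adult brains should be modest with identical fixation and thickness, so I see little reason to add a fourth day that brings further swelling and softening without a visible gain.

Transparency does not strictly prove that nuclei can be detected at depth. DAPI is small and should penetrate this thickness with adequate incubation, and cortical nuclei are generally separated well enough for a 20× confocal objective with suitable working distance and fine axial steps. Some attenuation of the short-wavelength light is still possible, and it would call for adjusting the imaging rather than the clearing time.

The group should adopt three days of delipidation for the whole series. As one check before committing the eight brains, they should stain and image a three-day pilot section through its full thickness, confirming that nuclei remain distinct and that counts within a single cortical layer do not fall in the middle or at the far face. I am fairly confident that it will pass and that three days is the right choice.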